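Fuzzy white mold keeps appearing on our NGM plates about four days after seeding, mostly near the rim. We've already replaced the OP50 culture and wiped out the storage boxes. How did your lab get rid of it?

I don't have a lab of my own, but mold near the rim usually means airborne spores are landing while plates are open, or being drawn in by condensation under the lid. I'd start with where you pour, dry and seed.

1. Protect open plates. Pour and seed in a clean laminar flow hood or beside a flame, away from vents, doors and cardboard. Dry plates with lids on for two or three days, or open for about 30 minutes in the hood only.

2. Cut the condensation. Pour at about 55°C, let lawns dry before boxing, and store plates inverted at 4°C. Let cold boxes warm up before opening them.

3. Clear any reservoir. Bag moldy plates unopened, then check the incubator, drip tray, door seals and cold room. Clean with fresh 10% bleach for ten minutes and rinse, since ethanol is unreliable against spores. Look for mites too, especially if you see tracks, as they carry mold between plates.

4. Check what goes in after autoclaving. Replace cloudy phosphate buffer or salts, and autoclave the dispenser tubing. This is less likely, as it tends to give colonies throughout the agar.

To find the step, take one batch and seal five plates straight after they set, five after drying and five after seeding, then hold them for a week on a clean bench. The first group to grow mold shows where it enters. Put another five sterile plates, unsealed, in your usual storage, and leave one open for 30 minutes at each work spot to locate the source.

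If it persists, add nystatin at about 10 µg/mL to the cooled agar, using it for controls too, and ask facilities to check the air filters. Meanwhile, seed small batches and use them promptly. Rescue affected strains by picking a few worms to a clean plate, letting them crawl for an hour and transferring again, because chunking carries the spores along.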